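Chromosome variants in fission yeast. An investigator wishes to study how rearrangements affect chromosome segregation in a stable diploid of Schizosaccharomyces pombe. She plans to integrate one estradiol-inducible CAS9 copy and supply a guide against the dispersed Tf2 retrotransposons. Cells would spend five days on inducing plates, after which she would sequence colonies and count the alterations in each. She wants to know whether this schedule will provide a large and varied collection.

Longer induction need not produce more alterations. In hybrid diploid budding yeast with one inducible CAS9 copy directed at Ty1, days of induction kill nearly all cells, and most survivors have lost CAS9. They carry about three alterations each, similar to the yield of a short pulse that most cells survive. Whether fission yeast follows suit is unsettled, but if it does, five days would shrink the collection without enriching it.

Begin by dividing one culture into an uninduced portion, a portion induced for a few hours, and a continuously induced portion. Compare colony counts, and assay about 20 continuous survivors for CAS9 by PCR.

When survivors are few and mostly lack the gene, pulses are the first thing to try. Keep those survivors for sequencing, and tally the event that removed CAS9 separately. When the few survivors retain it, test whether they still cut, and try pulses to improve recovery. When survival is high, confirm cutting and sequence several clones from each portion. Adopt the five-day schedule only if it adds alterations.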